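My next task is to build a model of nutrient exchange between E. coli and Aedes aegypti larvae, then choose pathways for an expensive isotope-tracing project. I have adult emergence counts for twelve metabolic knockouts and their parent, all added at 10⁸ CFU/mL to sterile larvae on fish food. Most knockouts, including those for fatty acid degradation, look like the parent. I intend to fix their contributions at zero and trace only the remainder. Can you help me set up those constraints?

Leave those contributions marked as unknown for now. Your counts show that the strains work when added in bulk. At that dose, cells grown in rich medium probably deliver metabolites that they would otherwise need to produce from the diet. Fixing zeros could remove real exchanges from the model and exclude them from tracing, and further high-dose replicates would not expose the error.

Get the constraints from one more experiment. Rear larvae with each knockout and the parent at approximately 10³ and 10⁸ CFU/mL side by side. Use washed cells, plate-verified doses, identical rations and bacteria-free controls. Establish beforehand that the parent performs reliably at 10³, or else titrate up to the smallest inoculum that does.

Follow individually housed sterile first instars each day for 14 days, logging emergence, stalling and death across about five independent replicates. Alongside, track CFU in the water and measure loads in fourth instars, above all in the low-dose groups.

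Fit adult ~ strain * dose + (1 | replicate) as a binomial mixed model, and extract knockout-versus-parent contrasts for each dose, adjusted for multiplicity. Decide in advance what loss of adults would matter, then sort the pathways.

- If low-dose emergence falls while bacterial counts stay normal, retain the pathway and trace it once complementation confirms the effect. Recovery at 10⁸ indicates that your original screen masked it.
- If emergence and bacterial counts both fall, flag it as ambiguous, because the strain may simply grow or colonise badly.
- If the low-dose confidence interval excludes your chosen loss, treat it as dispensable for emergence at that dose on that diet. This does not establish zero flux.
- If the interval is too wide, leave it unconstrained.

Begin with fatty acid degradation, the only pathway with direct evidence of masking. The nutrient explanation is still an inference, and your retest must settle the other pathways.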